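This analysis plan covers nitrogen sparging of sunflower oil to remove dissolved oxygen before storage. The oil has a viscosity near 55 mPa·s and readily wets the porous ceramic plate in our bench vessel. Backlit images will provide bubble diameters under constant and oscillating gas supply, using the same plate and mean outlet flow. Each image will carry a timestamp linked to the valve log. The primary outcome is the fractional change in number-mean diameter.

The customary analysis would pool all constant-flow images. That risks underestimating the benefit, because oscillation in viscous, wetting liquids can leave later bubbles about a quarter to a half smaller, for half an hour or until the plate is dried.

We will therefore complete the constant-flow reference, S, on an initially dry plate that has received no pulses, then measure the oscillating mean, O, and report 1 − O/S. Later constant-flow images will be excluded from S, however stable. Because the behavior is unconfirmed in edible oils, we will compare them with S separately.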